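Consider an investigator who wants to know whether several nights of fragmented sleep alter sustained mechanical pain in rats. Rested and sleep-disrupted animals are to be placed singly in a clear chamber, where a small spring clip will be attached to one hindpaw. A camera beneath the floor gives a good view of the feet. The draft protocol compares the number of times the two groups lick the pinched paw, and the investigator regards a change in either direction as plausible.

Time paw shaking as well as licking, and continue scoring after the clip is removed. An animal that responds intensely shakes the paw, which probably limits its opportunity to lick. A licking count can therefore fall when pain rises as well as when it subsides. The recovery period helps separate these cases, because sensitized animals keep licking after controls have settled.

Film each rat in three periods: an unstimulated baseline after the sleep treatment, about 60 seconds with the clip attached, and a fixed recovery period. Begin with five minutes for recovery, and confirm in pilot animals that controls settle within it. The baseline reveals whether the treatment alone provokes either behavior.

Within each period, mark the beginning and end of every shaking and licking episode, and report both seconds and bouts. Single licks are too rapid to count reliably. Declare three main outcomes in advance: shaking time during the pinch, licking during the pinch, and licking during recovery.

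Where one value is required for the pinch, calculate (shaking seconds + licking seconds) / observed seconds, counting overlap once. This index is unvalidated and can conceal a switch between behaviors, so its components must accompany it.

Increased shaking followed by prolonged licking indicates a heightened response, even when licking during the pinch declines. A conclusion of reduced pain requires that responding decline, that no other pain behavior replace it, and that movement remain intact.

Record jumps and escape attempts, and run an open-field test to look for hypervigilance or sluggishness. Confirm the direction with a second sustained stimulus, such as mustard oil. Unchanged heat latencies or formalin licking do not exclude an effect, and formalin responses may be at a ceiling.

The evidence for this reversal is limited and comes from mice, and competition between the behaviors has not been tested directly. Check whether it applies in rats by plotting each animal's shaking against its licking and examining the bout timelines.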